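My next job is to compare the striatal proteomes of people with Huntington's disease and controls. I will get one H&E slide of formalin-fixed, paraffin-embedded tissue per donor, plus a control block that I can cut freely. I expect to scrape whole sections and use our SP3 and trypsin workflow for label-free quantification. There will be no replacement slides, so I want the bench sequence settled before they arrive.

What matters most is that the tissue I will digest carries the H&E itself. If I reduce and alkylate in the lysate out of habit, I stand to lose up to 80% of the peptide. Eosin is probably to blame. Putting the bead wash first gives back roughly the yield of unstained brain, so my sequence will be as follows.

1. I will remove the coverslip and mounting medium, record the tissue area and scrape the section.
2. I will extract with heat in SDS/Tris, leaving out DTT and iodoacetamide.
3. I will bind the protein to SP3 beads in acetonitrile and complete the washes.
4. With the beads in digestion buffer, I will reduce with 10 mM DTT for 45 minutes at 50 °C.
5. I will alkylate with 20 mM iodoacetamide for 45 minutes at 22 °C, keeping the tubes dark. Both incubations borrow the lysate conditions as a sensible starting point.
6. I will digest with trypsin, collect the peptides and quantify them.

The spare block lets me test this beforehand. I will cut matched sections, stain half with H&E, and divide each lysate between the habitual order and the one above. My readout has to be peptide from equal amounts of tissue, because protein counts would look alike once I equalized the injections.

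If the stained material is low only in the habitual order, I have this problem and its fix. If there is no gap, the habitual order is not costing me yield. If both orders show a gap, I have either a loss that reordering cannot cure or dye interfering with the assay, and I will spike a peptide standard into each digest to check for interference.

When the pilot shows stained and unstained yields about level with washing first, I will take every donor slide through those six steps.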